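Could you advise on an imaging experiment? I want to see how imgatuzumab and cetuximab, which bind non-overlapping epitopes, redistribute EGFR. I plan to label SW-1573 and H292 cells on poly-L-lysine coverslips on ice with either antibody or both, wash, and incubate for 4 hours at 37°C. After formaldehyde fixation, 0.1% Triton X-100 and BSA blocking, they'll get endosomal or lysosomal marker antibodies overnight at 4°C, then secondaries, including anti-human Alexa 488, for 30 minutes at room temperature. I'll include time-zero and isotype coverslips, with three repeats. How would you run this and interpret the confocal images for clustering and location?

Let's follow when receptors can move. Ice lets antibodies bind with little uptake, and warming allows redistribution. Two bivalent antibodies against separate epitopes can then link EGFR into larger networks.

Could our anti-human secondary create clusters too? On live cells it could, but we add it after fixation. Receptors would need to remain mobile enough to gather into visible patches within 30 minutes, which is unlikely for a well-fixed transmembrane protein. Our identically stained time-zero coverslips would reveal that anyway.

The combination may also look brighter because each receptor carries more IgG. That could roughly double intensity, but wouldn't turn a smooth membrane outline into intracellular puncta, so we score pattern and location.

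We can run this as planned, fixing in about 4% formaldehyde for 15–20 minutes, using cross-adsorbed secondaries and collecting sequential z-stacks at constant, unsaturated settings. Time zero should show membrane staining, and isotypes almost none. At 4 hours, new peripheral patches indicate clustering at or near the surface, intracellular puncta overlapping EEA1 indicate early endosomes, and LAMP1 overlap indicates late endosomes or lysosomes. Stronger patching or uptake with the combination can be read as treatment-driven redistribution of antibody-bound EGFR, although fading alone wouldn't prove degradation.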